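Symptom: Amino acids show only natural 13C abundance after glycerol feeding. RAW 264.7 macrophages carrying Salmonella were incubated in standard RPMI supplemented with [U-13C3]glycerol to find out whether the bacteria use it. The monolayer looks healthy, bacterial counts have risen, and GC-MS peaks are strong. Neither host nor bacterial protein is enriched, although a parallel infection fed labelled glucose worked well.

Likely cause: The tracer may never have reached the bacteria. It must cross the host cell first, and glucose may inhibit that uptake. In Listeria-infected J774A.1 macrophages, even 2.5 mM glucose can abolish labelling of both partners, and standard RPMI contains 11 mM. Your labelled-glucose control does not test glycerol delivery, so record this run as uninformative.

Remedy: Grow the macrophages with glucose. At infection, wash them and change to glucose-free RPMI with 20 mM [U-13C3]glycerol and 2 mM glutamine. Keep every subsequent medium glucose-free. Harvest after about six hours, because prolonged withdrawal can harm the host, and analyse host and bacterial protein separately.

Verification: The evidence for interference is limited to one cell line, so pilot your system with and without glucose, comparing enrichment, host viability and bacterial counts. Label in host amino acids shows that the tracer entered the cells. Clearly higher enrichment in the bacteria suggests direct use, which you can confirm with a mutant unable to catabolise glycerol.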